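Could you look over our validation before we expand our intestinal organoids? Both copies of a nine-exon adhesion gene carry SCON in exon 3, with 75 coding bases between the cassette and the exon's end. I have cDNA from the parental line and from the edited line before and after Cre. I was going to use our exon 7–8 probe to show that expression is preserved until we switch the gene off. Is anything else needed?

Yes, add qPCR across the junction of those 75 bases with exon 4. SCON's donor can jump to exon 4, deleting them from a fraction of transcripts without Cre and, at susceptible loci, practically all with it. Your probe cannot tell the difference. Normalize both assays to the parental line and look for a lower value at the new junction. Experience is mixed and the odds are unknown, so check before expanding. Because 75 is divisible by three, skipping could leave functional protein. If you find it, move the cassette so that skipping shifts the frame and creates an early stop.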